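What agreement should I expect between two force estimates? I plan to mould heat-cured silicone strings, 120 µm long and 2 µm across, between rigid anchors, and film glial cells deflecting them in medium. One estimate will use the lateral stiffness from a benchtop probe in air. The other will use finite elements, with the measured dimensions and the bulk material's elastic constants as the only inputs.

They could disagree badly, and both could be wrong. Each describes a tethered filament in a state other than its working one. As with a guitar string, resistance to a sideways push depends on how tightly it is stretched. A calculation that omits the stretch misses that resistance, and a measurement made elsewhere may capture the wrong amount.

Your silicone could be drawn tight as it cures and cools, so I'd suspect the simulated forces of being low. If medium loosens it, the probe-based forces will be high.

My grounds come from a related material. Slender printed IP-PDMS beams can drop to about a sixth of their dry stiffness simply on immersion, then hold steady through warming and two days in medium. Even so, they remain three to eight times stiffer than predicted without prestress. Tension is only a plausible explanation, and your moulded strings may differ.

To settle it, push the strings at midspan under liquid, in the direction the cells pull, using a calibrated AFM cantilever within threefold of their expected stiffness. Cover the cells' range of deflections, and repeat in warm medium for as long as you'll film. Convert with that curve, without averaging it with the simulation or applying a stiffening factor meant for untensioned beams.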